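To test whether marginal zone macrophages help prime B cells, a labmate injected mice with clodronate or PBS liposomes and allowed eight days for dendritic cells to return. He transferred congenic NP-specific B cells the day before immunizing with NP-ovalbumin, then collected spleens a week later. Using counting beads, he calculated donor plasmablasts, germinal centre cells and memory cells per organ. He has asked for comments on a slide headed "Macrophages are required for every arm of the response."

The heading goes beyond what these counts can show. Clodronate can deplete much of the splenic B cell pool, and waiting for dendritic cells does not ensure that B cells recover. Should responders shrink along with a fourfold smaller pool, an unaffected subset would appear fourfold lower and a twofold defect would appear eightfold. He should rebuild the slide as follows.

1. Show total lymphocytes and B cells per spleen first, keeping CD19-low, CD138-positive plasmablasts in the B cell gate. The evidence for pool loss is narrow and not every lab sees it, so this panel establishes whether it happened here.

2. If it did, make the main panel 100 × donor subset events ÷ total B cell events for each spleen. This is the change most likely to alter his conclusion. Where donors are a sizeable part of the pool, divide by host B cells.

3. Add unimmunized recipients of each liposome type, since cells transferred after depletion need not share the host's losses. Comparable donor frequencies justify the new panel. Comparable donor counts in a depleted host mean that it would overstate the treated response, and counts should stay. If both differ, divide each responding count by its treatment's mean unimmunized donor count.

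4. Work out what percentage of all donor cells each subset represents. A selective defect shifts this mix, while an even loss preserves it.

5. Analyse the logarithms of the normalized values with experiment as a blocking factor, and display one point per mouse next to the totals and the donor mix.

A subset that merely keeps pace with the shrinking pool gives no evidence of a specific need for macrophages. One that declines both after normalization and among donor cells belongs in the heading. Lower anti-NP antibody would corroborate plasmablast loss, but could also follow from having fewer B cells.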